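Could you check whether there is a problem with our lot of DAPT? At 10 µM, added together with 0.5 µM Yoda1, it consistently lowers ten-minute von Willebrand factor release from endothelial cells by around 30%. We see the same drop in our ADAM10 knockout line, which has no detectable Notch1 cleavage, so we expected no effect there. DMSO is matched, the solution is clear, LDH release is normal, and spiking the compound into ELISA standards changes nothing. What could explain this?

The lot is probably fine, although only analysis can confirm that. An effect within ten minutes, without pretreatment or Notch1 cleavage, is very unlikely to involve canonical Notch signalling. I would consider these explanations, in order:

- Most likely, DAPT is weakening the calcium response to Yoda1. Added together at your doses, it can cut that response by roughly a third, though the mechanism is unknown and your cells may differ. Calcium drives von Willebrand factor release and enters upstream of ADAM10, so the knockout would show the same drop.
- DAPT may affect calcium handling or exocytosis more generally. In that case, release triggered by other agonists should fall too.
- Another gamma-secretase substrate could be involved, since the ADAM10 knockout leaves that enzyme active. The speed makes this less likely, and an unrelated inhibitor should reproduce it.
- The lot or stock could contain an active impurity, in which case fresh DAPT from another supplier should remove the effect.

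The quickest check is one calcium plate using both cell lines. Add 0.5 µM Yoda1 together with vehicle, your DAPT, new DAPT or the unrelated inhibitor L-685,458 at 1 to 5 µM. Compare baseline-subtracted areas over the full ten minutes, since peaks can miss a smaller sustained response. Repeat with a submaximal histamine dose, around 1 to 10 µM, include inhibitor-only wells, and measure ten-minute von Willebrand factor release in parallel. Avoid DBZ, compound E and LY411575 as comparators because they are related to DAPT.

If both lots reduce only the Yoda1 responses, run a Yoda1 concentration curve with and without DAPT. Similar release at matched calcium responses would support the first explanation. Patch clamp with mechanical stimulation can then separate channel inhibition from interference with Yoda1. If calcium is intact but release falls, look downstream at secretion. If only your lot is active, replace it and ask the supplier for LC-MS analysis.

To keep the project moving, use whichever inhibitor blocks Notch1 cleavage while sparing calcium and release in the knockout. Try the ADAM10 inhibitor GI254023X at 5 µM, which appears to spare calcium entry. An hour's pretreatment with 1 µM DAPT may also work, but check calcium with either. Also revisit any Yoda1 results attributed to Notch using 10 µM DAPT alone, especially modest reductions.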